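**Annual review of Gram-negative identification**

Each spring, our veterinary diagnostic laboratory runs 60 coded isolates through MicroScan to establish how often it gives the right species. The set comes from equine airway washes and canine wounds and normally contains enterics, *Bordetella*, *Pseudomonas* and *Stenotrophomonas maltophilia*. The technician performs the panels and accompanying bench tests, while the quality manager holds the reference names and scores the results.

Verify the oxidase product on several *S. maltophilia* isolates before starting, and confirm suspect positives with a different product. This species can read positive with one product and negative with another, and a positive entry is enough to make MicroScan name a different non-fermenter.

1. **Stock products from two manufacturers.** A product cannot reveal its own bias through repetition.
2. **Test both on confirmed *S. maltophilia*, ideally ten or more outside the review set, plus *P. aeruginosa* and *E. coli*.** This step matters most, because clear-cut controls or a lone strain can miss the problem.
3. **Use one overnight blood agar culture per isolate and each maker's reading time.** Otherwise, growth or timing could explain a difference.
4. **Select the product that reads *S. maltophilia* as negative while detecting the positive control.** Designate it in advance to resolve conflicts, so expectations cannot steer entries.
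5. **Bank a discordant isolate.** It gives new lots a more revealing check.
6. **If a product with unexpected positives must be used, cross-check every positive.** Picking isolates by their reference names would break blinding.
7. **Write down both readings and retain double positives.** Some strains truly are positive, so the expected species must never dictate the entry.
8. **For a wrongly named non-fermenter, use the second product before repeating the panel.** Recalculate the biotype, changing only oxidase. Because the wells are constant, recovering the right species at 85% or above points to that test.
9. **File products, lots, and initial and retested accuracy.** Separate oxidase-driven errors so that they are not charged to the panel.

These steps are unvalidated precautions based on limited evidence, so track our disagreement rate each year. The problem has not been reported in other species, and methods without an oxidase entry are unaffected.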